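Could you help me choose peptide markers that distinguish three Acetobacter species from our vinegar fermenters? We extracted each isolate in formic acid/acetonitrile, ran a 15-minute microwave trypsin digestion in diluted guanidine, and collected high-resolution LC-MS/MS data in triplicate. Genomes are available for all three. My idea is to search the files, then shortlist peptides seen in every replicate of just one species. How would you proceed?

Spectra like yours come from proteins that trypsin had little time to cut, so long, miscleaved peptides may predominate. A search allowing two missed cleavages could silently lose over half your identifiable peptides, including potential markers.

Before shortlisting, calculate M = z × (m/z − 1.0073) for all fragmented precursors and look for a large share above 3,000 Da. Begin at five missed cleavages and 6,000 Da, extending length and charge accordingly. The gain is uncertain for Acetobacter, so compare limits from two upward at 1% FDR. Search every isolate where counts level off, and then choose markers.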